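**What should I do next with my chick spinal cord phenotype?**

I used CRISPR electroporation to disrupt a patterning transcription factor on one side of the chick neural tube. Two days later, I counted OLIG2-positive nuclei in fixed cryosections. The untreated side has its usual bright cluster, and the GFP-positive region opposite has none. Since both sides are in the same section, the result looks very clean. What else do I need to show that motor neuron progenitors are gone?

**Top answer**

Your counts arise when enough antibody binds a nucleus to lift it above background. They therefore depend on OLIG2 per cell as well as cell number. If your target helps activate OLIG2, edited progenitors could persist unseen, and the untreated side only validates detection at normal expression.

Optimize on the edited side. Treat neighboring sections with citrate retrieval (pH 6, 95°C for 15 minutes, cooling for 20), with acetone (−20°C for 10 minutes, air-drying for 10), or with both in that order. Then block and stain as usual, including no-primary controls. Count both sides using whichever best reveals specific nuclei in edited tissue, and report intensity separately.

Acetone has only narrow support, from weak PAX7 in mice, so OLIG2 may need something else. Check on a spare slide that both your epitope and GFP survive it.

Before claiming loss, confirm that you can detect edited progenitors wherever they persist, perhaps at an earlier stage. Add independent markers to see whether they differentiated or changed identity. Until then, say that OLIG2-positive cells were undetected under your conditions.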